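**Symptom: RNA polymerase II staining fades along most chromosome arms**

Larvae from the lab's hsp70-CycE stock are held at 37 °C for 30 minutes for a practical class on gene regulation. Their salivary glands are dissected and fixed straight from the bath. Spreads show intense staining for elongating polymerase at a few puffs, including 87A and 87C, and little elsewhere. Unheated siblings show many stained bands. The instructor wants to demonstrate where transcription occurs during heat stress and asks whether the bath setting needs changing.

A full heat shock suppresses most ordinary transcription in Drosophila while strongly activating the heat shock genes. The puffs at 87A and 87C contain the native hsp70 genes, so this staining is the expected result.

That suppression can be troublesome when the same stock is used to start S phase synchronously. Entry after 37 °C is slow and ragged, probably because cells resume transcription at different rates, and a 35 °C pulse is preferred for that purpose. These glands, however, are fixed straight from the bath. Nothing being measured depends on recovery or on subsequent replication.

**Action:** Leave the bath at 37 °C. Continue to dissect and fix promptly, since polymerase returns to other sites as larvae recover. Stain heated and unheated spreads together and photograph them at the same exposure. Bright heat shock puffs on dim arms, beside a widely banded control, can be read as the normal stress response. Investigate the antibody or fixation only if the puffs and the control are faint as well.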